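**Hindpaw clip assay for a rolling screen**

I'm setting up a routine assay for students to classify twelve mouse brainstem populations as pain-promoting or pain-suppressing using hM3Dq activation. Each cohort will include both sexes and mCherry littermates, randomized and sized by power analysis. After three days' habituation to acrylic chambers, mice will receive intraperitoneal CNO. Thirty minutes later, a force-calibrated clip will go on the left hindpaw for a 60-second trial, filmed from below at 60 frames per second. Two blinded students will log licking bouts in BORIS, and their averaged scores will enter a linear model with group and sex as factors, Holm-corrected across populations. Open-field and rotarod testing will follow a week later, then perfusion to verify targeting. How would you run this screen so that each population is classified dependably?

Licking a clipped paw is a reasonable index of sustained pain in a mouse whose movement and defensive behaviour are otherwise normal. It assumes that the animal can turn, reach the paw and use its tongue, and that no stronger urge intervenes. Brainstem activation can break each of those assumptions, because this region also drives freezing, flight, arousal and mouth movements. A population that triggers freezing would look pain-suppressing. One that intensifies pain could look the same if the mouse switches from licking to shaking, jumping or biting the clip. Two scorers could agree perfectly and still get the direction wrong.

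The later open-field and rotarod tests only partly cover this. They say nothing about acute activation unless CNO is given again, and even then a mouse can walk and balance normally while licking poorly or reacting to a threat with flight.

Several other worries are already handled. Conversion of CNO to clozapine affects the mCherry littermates too, and thirty minutes is a sensible delay for hM3Dq activation. A calibrated clip applied once limits stimulus variation and sensitization, while filming from below at 60 frames per second is ample for licking bouts. Concurrent controls protect against drift between cohorts, provided each population is compared with its own littermates.

I would run the screen with two additions. First, score the same videos for biting, shaking, guarding, escape and immobility, so that displaced licking becomes visible. Second, before perfusion, test every cohort under CNO with a measure that does not need licking, such as radiant-heat withdrawal of the unclipped hindpaw. Call a population pain-promoting or pain-suppressing only when the assays agree and competing behaviour does not explain the result, leaving the rest unresolved, since some may affect only sustained or mechanical pain. I am fairly confident that licking alone risks misclassifying some of the twelve, though I cannot predict which ones.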